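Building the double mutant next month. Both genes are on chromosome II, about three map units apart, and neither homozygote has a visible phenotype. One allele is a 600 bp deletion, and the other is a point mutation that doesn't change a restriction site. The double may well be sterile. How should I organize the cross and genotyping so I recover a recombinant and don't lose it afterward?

Make the trans-heterozygote, cross it to a balancer strain, and screen the offspring by PCR, so the recombinant is balanced from the moment you find it. Choose a GFP-marked balancer covering both genes. mIn1 covers much of central II, while mnC1 is the usual choice farther right.

Cross males of one mutant to hermaphrodites of the other, then mate the F1 males, which are all a +/+ b, to balancer hermaphrodites. Use Dpy mIn1 homozygotes if that balancer suits, since every green non-Dpy offspring is then cross progeny carrying one paternal chromosome II. Any animal with both mutations must carry them in cis.

At three map units, 1.5% of those chromosomes will be doubles, because half the recombinants are wild type. Screening 200 gives a 95% chance of at least one, and 300 gives 99%. Single L4 hermaphrodites, let them lay for two days, then lyse the mothers. Work in batches of 96 and hold the plates at 15°C.

Run the deletion PCR first, with two flanking primers and one internal primer. Test only the positive half for the point mutation, using dCAPS to create a restriction difference or simply Sanger sequencing. Allele-specific PCR is better if you want to pool lysates. Validate the assays now on known heterozygotes, since that is what you will be detecting.

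From each positive plate, single green non-Dpy offspring, confirm both alleles by sequencing, and freeze the line promptly. Keep two independent recombinants if you get them. Maintain by picking green non-Dpy animals and checking their segregation. Their non-green offspring are your doubles, which you should genotype and single to test fertility. Follow any fertile ones for another generation, since maternal product can mask sterility.

If no balancer spans both loci, cross to a marked but otherwise wild-type strain, screen the same way, and maintain heterozygotes by PCR of both alleles each generation.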